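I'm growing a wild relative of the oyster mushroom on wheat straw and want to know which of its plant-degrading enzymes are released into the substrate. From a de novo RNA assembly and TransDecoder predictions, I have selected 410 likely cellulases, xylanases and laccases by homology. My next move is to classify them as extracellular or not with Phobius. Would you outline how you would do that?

I would use two rounds of Phobius, with a correction of start sites between them. TransDecoder can extend a protein upstream of its true first methionine. When that happens to a secreted enzyme, the signal peptide sits too far from the N-terminus and may be called a transmembrane helix. One round would leave you believing that a free cellulase is membrane-bound.

1. Analyse all 410 candidates. A 5′-partial ORF may hold an entire enzyme, while a complete one may have the wrong start.
2. Make a retest set of enzymes that lack a signal peptide but have a helix starting within approximately 70 residues.
3. For each, find the last methionine before the helix and delete all earlier residues. This preserves the hydrophobic core. Write down the old and new starts, and classify the enzyme as unresolved if no such methionine exists.
4. Put the edited set through Phobius. An edit stands only if it produces a signal peptide call.
5. Combine the positives from both rounds, marking those from the second. Finish by removing enzymes that retain a transmembrane helix.

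Steps 3 and 4 are what recover the missing enzymes, but they can also make an authentic anchor look cleavable. Your homology results will help you tell the difference. Related fungal enzymes should begin close to the revised start and should not share the segment you deleted. Ask a second predictor to confirm each cleavage site, and reconsider any edit if proteomics detects the deleted segment.

Support for the procedure is thin, so measure its effect yourself. Report the estimated loss as R / (R + P), where R counts rescued enzymes and P counts first-round positives. The window is also provisional. Plot the proportion rescued against where the helix originally began, and enlarge the window if that proportion has not tailed off.

Finally, an enzyme that stays negative could still be extracellular if its signal peptide failed to assemble or it leaves the cell without one.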